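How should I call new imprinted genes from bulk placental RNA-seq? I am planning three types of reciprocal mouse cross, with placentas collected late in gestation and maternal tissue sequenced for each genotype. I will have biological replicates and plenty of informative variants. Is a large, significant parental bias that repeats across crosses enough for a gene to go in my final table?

For a novel maternal call on an autosome, it is not enough. Maternal cells imitate imprinting in both cross directions. In late mouse placenta, some genes expressed by maternal cells near invasive trophoblast remain strongly maternal even after correction against bulk maternal tissue. Residual contamination is the leading explanation, although some could be imprinted in the fetus. Work as follows, and give the last two steps the most attention.

1. Handle X-linked genes separately, because the placenta silences the paternal X.

2. For each gene, take one strain's allele fraction when maternally inherited minus its fraction when paternally inherited. This gives −1 for paternal expression and 1 for maternal expression.

3. Subtract c × r. Estimate the contaminating fraction c from genes expected to be expressed 1:1. The value r is the gene's genotype-matched maternal-to-fetal expression ratio.

4. Apply filters. A workable choice is an absolute bias of at least 0.4 with Bonferroni-adjusted P < 0.01 in at least two of your three cross types, dropping genes with r above 3. Novel maternal calls must also show no blood enrichment and exceed 0.7 under your highest contamination estimate. Doubtful genes get through even this.

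5. Compare the parental split of novel and validated autosomal calls. Validated ones fall about half on each side, whereas the novel survivors are entirely maternal in some crosses. Look up each novel maternal gene in a spatial or single-cell atlas of the same stage. If your new calls are balanced and absent from maternal cells, move to normal validation. If almost all are maternal, or they appear in maternal interface cells, they stay unresolved.

6. If your conclusions need one of those genes, try measuring it in purified trophoblast or after embryo transfer to a genetically distinguishable host. Call it imprinted only if the fetal transcripts remain biased.

Accept that you may lose a few real genes, and publish the unresolved ones in their own list, outside your final imprinting table.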